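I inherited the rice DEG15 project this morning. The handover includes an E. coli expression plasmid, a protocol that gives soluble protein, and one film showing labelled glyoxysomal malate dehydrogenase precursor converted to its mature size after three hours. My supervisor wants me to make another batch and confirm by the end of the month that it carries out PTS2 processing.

Reproducing that film would settle nothing, since this precursor matures under nonspecific proteolysis too, including DEG15's own. I need thiolase and glyoxysomal citrate synthase templates first. I'll sign off only if fresh enzyme turns both precursors into discrete mature products while buffer and an inactive mutant don't. I should warn my supervisor that bacterial protein may never pass, and that calcium plus calmodulin may not help. The assay isn't validated either, so I'll ask around for plant dimer to test it. Meanwhile, I'll request deg15 knockout seed in case I need complementation.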